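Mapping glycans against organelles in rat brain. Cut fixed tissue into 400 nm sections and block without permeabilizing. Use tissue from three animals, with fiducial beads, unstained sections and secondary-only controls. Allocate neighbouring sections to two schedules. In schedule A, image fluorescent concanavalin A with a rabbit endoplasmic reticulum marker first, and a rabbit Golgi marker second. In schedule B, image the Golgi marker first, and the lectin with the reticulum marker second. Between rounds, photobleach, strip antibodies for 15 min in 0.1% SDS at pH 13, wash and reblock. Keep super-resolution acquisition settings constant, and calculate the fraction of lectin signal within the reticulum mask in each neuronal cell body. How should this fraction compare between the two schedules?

The schedules differ mainly in whether the lectin and reticulum marker meet fresh or stripped tissue. Alkaline SDS can extract lipids and release some O-linked sugars, but concanavalin A chiefly recognises mannose-rich N-glycans. Their linkage to asparagine should withstand 15 minutes at pH 13 at room temperature, and fixation holds most of their carrier proteins in place. Uniform loss would also cancel in a fraction. A substantial shift would require preferential loss inside or outside the reticulum, which is unlikely to be large for these targets.

Stripping could also permeabilize the tissue and expose new sites in schedule B. This would matter in intact cells, but a 400 nm section already cuts open the cell bodies and many of their cisternae. Improved access may therefore alter brightness more than distribution.

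Finally, both primaries are rabbit antibodies, so surviving Golgi antibody could attract the second-round secondary and enlarge the reticulum mask in B. Bleaching would not prevent this, but alkaline SDS should remove or denature most of the antibody. An appreciable error would require enough to remain to pass the mask threshold. Applying secondary alone to a stained, stripped section would check this.

The fraction should be approximately the same in both schedules, with concanavalin A enriched in the reticulum in each. Total localization counts may differ without changing that conclusion. A large, consistent difference would point to processing or mask definition, since neighbouring sections share essentially the same biology.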